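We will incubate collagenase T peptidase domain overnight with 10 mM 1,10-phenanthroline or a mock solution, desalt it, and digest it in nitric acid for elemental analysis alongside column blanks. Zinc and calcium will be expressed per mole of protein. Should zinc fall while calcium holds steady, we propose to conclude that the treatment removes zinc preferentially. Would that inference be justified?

Stray metal from buffers and columns is the obvious hazard, and your blanks will account for it.

I paused over the extraction, because pulling out a cofactor can alter a protein permanently, which confounds any argument that relies on restoring function. This domain can fail to regain activity after phenanthroline, even with zinc and calcium, although that pair lifts EDTA-treated enzyme a few-fold above its residual rate. The evidence is mixed between groups, so you would need to check it in any future rescue study.

Your claim, however, concerns only which metals remain bound after this treatment. The protein goes straight into acid, and its metal content is the same whether or not it could have been revived. The inference would be justified. Keep the phenanthroline, and report both metal-to-protein ratios against the mock as proposed.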